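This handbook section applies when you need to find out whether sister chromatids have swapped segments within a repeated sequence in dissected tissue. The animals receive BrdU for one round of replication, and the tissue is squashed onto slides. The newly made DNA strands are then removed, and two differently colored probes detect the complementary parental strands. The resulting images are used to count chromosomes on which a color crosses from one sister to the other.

This assay, CO-FISH, depends above all on keeping the parental strands intact. The standard squash fixative, 45% acetic acid/2.2% formaldehyde, can give signal without BrdU after only 4–5 minutes. Acid probably creates breaks that admit exonuclease III to either strand, so stray signal could imitate or hide an exchange.

1. **Add 1 mM EDTA to solutions** to restrain nucleases. Leave it out of the exonuclease reaction and the preceding rinse, because the enzyme needs magnesium.
2. **Label for one S phase**, so each chromatid has one substituted strand. Keep some animals unlabeled and process them identically.
3. **Swell the tissue** in 0.5% sodium citrate for 5–10 minutes to help chromosomes separate.
4. **Fix in 13% acetic acid/4% formaldehyde for 4–5 minutes** to limit acid damage. Mix 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water.
5. **Squash and freeze** in liquid nitrogen so the tissue stays on the slide. Remove the coverslip, dehydrate in ethanol and dry.
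6. **Rehydrate and apply RNase A** for 15 minutes at 37°C to remove RNA targets. Postfix in 4% formaldehyde/PBS, dehydrate and dry.
7. **Nick the labeled strands** by staining with 0.5 µg/mL Hoechst 33258 for 15 minutes and delivering 5,400 J/m² at 365 nm.
8. **Remove those strands** with 3 U/µL exonuclease III for 15 minutes at 37°C.
9. **Prepare for hybridization** by washing, soaking in 50% formamide/2× SSC for 10 minutes at room temperature, and dehydrating in cold ethanol.
10. **Denature only the probes**, since heating the slide would expose both strands. Chill them and hybridize for 16 hours at 37°C.
11. **Inspect the unlabeled slides first.** They should be essentially blank. Otherwise, reduce the acid until they are, while keeping spreads readable.

The 13% concentration comes from practical experience with fly testis rDNA and is not a proven optimum. Use step 11 to validate each new tissue.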